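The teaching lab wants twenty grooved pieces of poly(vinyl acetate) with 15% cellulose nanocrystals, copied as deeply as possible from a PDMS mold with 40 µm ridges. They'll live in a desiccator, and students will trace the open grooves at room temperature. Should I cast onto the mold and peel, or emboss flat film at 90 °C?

I'd be choosing a process by how the part looks straight off the mold. That can be overgenerous, since a shape may be perfect and still fail under a later demand. In this composite, cast grooves lose half to three quarters of their depth when soaked and bonded into channels, which is why device makers first press the dry film on its mold for an hour at 90 °C.

But there has to be a later demand. These pieces stay dry, cool and uncovered, so the profile is the very thing being ordered.

Casting gives the best depth, while embossing reproduces only a few percent of the ridge height. I'll cast the dimethylformamide dispersion, dry it under vacuum at 60 °C for a week, peel, and accept the pieces by profilometry.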